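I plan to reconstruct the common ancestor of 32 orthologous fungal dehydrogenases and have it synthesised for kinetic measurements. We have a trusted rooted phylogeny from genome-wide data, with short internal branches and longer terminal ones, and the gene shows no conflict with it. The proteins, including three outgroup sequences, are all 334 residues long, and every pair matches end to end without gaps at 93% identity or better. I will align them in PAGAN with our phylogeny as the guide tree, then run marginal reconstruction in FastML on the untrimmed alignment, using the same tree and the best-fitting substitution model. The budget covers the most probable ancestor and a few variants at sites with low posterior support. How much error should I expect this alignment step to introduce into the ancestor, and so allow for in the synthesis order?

Alignment errors reach an ancestor by placing residues that are not homologous in the same column, and that requires some uncertainty about where gaps belong. Your sequences all have 334 residues and match end to end, with at most about 23 differences between any pair. Shifting a segment would mean opening two compensating gaps and giving up good matches, so there is effectively one sensible alignment.

PAGAN does use the guide tree to interpret insertions and deletions, and using that tree again in FastML could, in a difficult family, reinforce its assumptions. Here there are no gaps for it to place, and any reasonable guide tree should produce the same columns. The outgroups meet the same identity threshold, so they bring no awkward regions with them. Leaving the alignment untrimmed is also right, because trimming could only remove real positions from a protein you need to make whole.

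The short internal branches and longer terminal ones matter at the reconstruction stage. Parallel substitutions in separate lineages, or a change near the root, can leave two residues plausible at a site. At this level of identity such sites should be few, and the outgroups will help to resolve them. Short branches can also make a gene's history differ from the species tree, but you see no conflict, and few substitutions are likely to have fallen on those branches anyway. The remaining ambiguity would exist with a perfect alignment, and it is what your posterior probabilities estimate, given the tree and model. It could affect the kinetics, which makes the variants you have budgeted for worthwhile.

You should expect the alignment step to introduce no wrong residues, and I am very confident of that, more so than of every residue in the ancestor itself. Allow nothing for it in the synthesis order. Run PAGAN and FastML as planned, order the most probable ancestor, and spend the variants on the sites where a second residue has substantial posterior support.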